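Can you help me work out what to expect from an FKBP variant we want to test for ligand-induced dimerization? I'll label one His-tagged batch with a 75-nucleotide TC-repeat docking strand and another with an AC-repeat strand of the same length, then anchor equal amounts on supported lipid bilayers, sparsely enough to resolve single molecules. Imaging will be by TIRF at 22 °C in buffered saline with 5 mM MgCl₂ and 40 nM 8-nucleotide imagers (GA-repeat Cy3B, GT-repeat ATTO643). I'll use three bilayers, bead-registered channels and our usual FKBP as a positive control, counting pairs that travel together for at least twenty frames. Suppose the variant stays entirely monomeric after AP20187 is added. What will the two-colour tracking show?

A monomer could pass for a dimer if its docking strand captured both imagers, so it is worth checking the base pairing. The GA imager matches the TC repeat, and the GT imager matches the AC repeat. With the partners swapped, G can still pair with C, but every other position becomes an A–A or T–T mismatch. An 8-nucleotide strand with no consecutive base pairs cannot form a stable duplex at 22 °C, even with 5 mM magnesium. At 40 nM, wrong-strand binding will be negligible and certainly will not sustain a signal for twenty frames. The two docking strands are not complementary either, so they will not link proteins together.

That leaves chance encounters. At single-molecule density, spots of different colours will occasionally overlap, but independently diffusing proteins separate within a few frames, and your twenty-frame requirement will reject nearly all of these events.

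Your usual FKBP should give clear two-colour pairs travelling together after AP20187 is added. With equal labelling, those represent about half of its dimers, since the others carry two strands of the same kind.

The monomeric variant will show two sets of single-colour spots moving independently, with no change in diffusion after ligand addition. Its count of co-travelling pairs will stay at or near zero on all three bilayers, just as it was before AP20187.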